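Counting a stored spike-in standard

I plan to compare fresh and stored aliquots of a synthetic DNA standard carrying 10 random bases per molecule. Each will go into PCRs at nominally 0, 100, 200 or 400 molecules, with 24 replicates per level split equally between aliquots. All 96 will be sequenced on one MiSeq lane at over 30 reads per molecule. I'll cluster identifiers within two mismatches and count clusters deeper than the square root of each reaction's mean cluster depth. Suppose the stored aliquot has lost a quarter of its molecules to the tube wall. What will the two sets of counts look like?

I start with what enters the tubes. If the fresh aliquot is at its nominal concentration, it delivers an average of 100, 200 and 400 molecules, while the stored one delivers 75, 150 and 300. Adsorption shouldn't care about the random bases, so the remaining molecules should amplify and be counted just like fresh ones.

My first concern is whether read depth could set the count, especially as the stored reactions may get more reads per molecule. At a mean depth of 30, the cutoff is about five or six reads, which most real identifiers will clear even with uneven amplification. Most erroneous identifiers lie within two mismatches of their parent and get merged, while the rest are generally too shallow to pass. More depth also raises the cutoff. To hide the loss, these effects would have to inflate stored counts by a third relative to fresh, and I'd expect a few percent at most. In the blanks, however, the cutoff has no real molecules to anchor it, so a few stray clusters could pass.

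I also wonder about distinct molecules being merged. Each identifier has 436 sequences within two mismatches, out of about a million possibilities. That costs roughly 2% of the count at 100 molecules, 4% at 200 and 8% at 400. The fresh aliquot suffers slightly more, but this only moves the ratio from 0.75 to about 0.77 at the top level.

So I expect two nearly straight lines rising from about zero, with the stored counts about a quarter lower at every nonzero level. Rough means would be 98, 192 and 368 for fresh, against 74, 145 and 282 for stored. Individual reactions will scatter by about 10 to 20 molecules from Poisson sampling, plus pipetting error, but twelve replicates per aliquot at each level should show the loss clearly.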